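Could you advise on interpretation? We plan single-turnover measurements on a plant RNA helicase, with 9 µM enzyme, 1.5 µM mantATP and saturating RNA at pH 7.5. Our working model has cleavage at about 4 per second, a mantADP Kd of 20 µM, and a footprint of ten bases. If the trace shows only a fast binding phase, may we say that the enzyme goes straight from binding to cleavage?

You would be inferring that nothing happens from a sum that doesn't move. Sums are poor witnesses, because unresponsive parts dilute a change and contrary parts subtract from it. In Fabry mouse kidney, for instance, treatment lowers one class of stored lipid while another stays put, so the total understates the response.

Your second component would work against the first. Only about 30% of the mantADP should remain bound, and the rest loses its fluorescence enhancement. If a slow domain closure brightens the label and is followed by rapid cleavage and release, the rise and fall will coincide. I can't say that this happens in your enzyme, but a flat trace wouldn't exclude closure.

Compare diphosphate affinities for other labels on the enzyme-RNA complex. You want a Kd well under 9 µM, with a triphosphate that still binds fast and is hydrolyzed. A value of 1 µM gives 90% retention. A new phase near 4 per second could reflect either closure or cleavage, so see whether it survives with that label on ATPγS, under conditions of negligible hydrolysis. If no product binds tightly enough, include release in your model and leave the step's existence open.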